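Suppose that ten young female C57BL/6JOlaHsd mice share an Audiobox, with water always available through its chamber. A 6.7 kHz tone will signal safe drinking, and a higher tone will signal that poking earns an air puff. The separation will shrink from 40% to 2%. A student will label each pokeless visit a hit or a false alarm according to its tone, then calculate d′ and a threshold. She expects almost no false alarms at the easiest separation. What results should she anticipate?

**1. Will false alarms be close to zero?**

No. Around a third of safe visits contain no poke before the mice have ever been puffed. Most of those visits are very short, and many are probably not drinking attempts, but her rule labels them all false alarms.

**2. What would leaving out the short visits change?**

False alarms would drop far more than hits, raising d′ and lowering the threshold. She should first plot durations from before conditioning. Given a sharp pokeless peak at, say, 3 s, she should remove every visit lasting 3 s or less, for both tones and both responses, and then try nearby cutoffs.

**3. Which threshold belongs in her report?**

Both do, because some fast departures are probably true avoidance and the lower figure is not automatically better. She should compare each mouse's pre-conditioning proportion of short pokeless visits with that for each tone and separation. Stability supports the filter, whereas a rise suggests lost hits for the punished tone or lost real false alarms for the safe one. She should tabulate the two thresholds beside each tone's excluded proportion.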